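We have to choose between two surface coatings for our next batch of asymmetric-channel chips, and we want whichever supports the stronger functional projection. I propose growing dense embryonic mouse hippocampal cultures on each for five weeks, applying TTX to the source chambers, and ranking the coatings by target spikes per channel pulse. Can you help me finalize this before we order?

Change the drug, or you may be ranking remnants of the response. Source-side TTX suppresses most target responses, probably through axonal block, with no warning from the target's spontaneous rate. Glutamate antagonists preserve target responses while eliminating those in the source. They are the preferred default, even though that comparison isn't matched for age or readout.

Give every source chamber CPP plus CNQX at 50 µM, set the target fluid about 2 mm higher, and wait 20 minutes. Choose your coating from target spike counts 10–300 ms after each pulse.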